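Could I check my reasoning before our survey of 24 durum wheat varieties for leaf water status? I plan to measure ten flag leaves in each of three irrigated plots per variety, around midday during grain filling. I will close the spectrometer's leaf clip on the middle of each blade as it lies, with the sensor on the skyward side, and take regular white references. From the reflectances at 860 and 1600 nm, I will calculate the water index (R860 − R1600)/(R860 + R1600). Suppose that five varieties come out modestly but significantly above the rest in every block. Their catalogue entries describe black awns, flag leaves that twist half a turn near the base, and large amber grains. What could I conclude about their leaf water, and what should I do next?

Let's start with what the index senses. Water absorbs at 1600 nm and hardly at all at 860 nm, so a higher value usually means more water per unit leaf area. Both reflectances also depend on the leaf's surface and internal structure, so we need to ask what else these five varieties share.

Could it be field position or instrument drift? Agreement across blocks and regular white references make those unlikely. The clip excludes sunlight and the surrounding canopy, so black awns cannot enter the reading, and neither can amber grains. Differences in maturity or leaf thickness could matter, though they would probably reflect real differences in water per area, which need not mean better hydration.

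The twist is harder to set aside. If a blade turns half a turn near its base, its anatomical underside faces the sky at the middle. We would then be reading the abaxial face in these five and the adaxial face in untwisted varieties. Wheat leaf faces differ in ribbing, wax and the tissue just beneath the surface, all of which can change reflectance.

Wouldn't the ratio cancel that? It cancels a change that scales both bands equally, but not an added surface reflection or a different light path through the tissue. We don't know the size or direction of the effect here, but it could plausibly produce a modest difference. Because the twist belongs to the variety, that difference would recur in every block, and more replication would only make it more significant.

So we could conclude that the five have a higher index as measured, but not yet that they hold more water. I am confident that leaf face is a likely confound, though unsure how much of the gap it would explain.

Our next step should be to measure the adaxial face throughout, identifying it by tracing the blade from the ligule. In the five and a few untwisted varieties, we should also read both faces of the same leaves, then take their area and fresh and dry weights. If the advantage survives on matching faces and appears in weighed water per area, we can call it real.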